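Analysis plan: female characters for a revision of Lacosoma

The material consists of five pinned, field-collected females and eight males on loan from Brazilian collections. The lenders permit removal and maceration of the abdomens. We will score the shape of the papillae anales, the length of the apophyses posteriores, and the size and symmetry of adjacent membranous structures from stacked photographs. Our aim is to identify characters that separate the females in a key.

Scoring only cleaned, extended preparations could record a full pouch as empty, or an equal pair as asymmetrical. Pouches beside the papillae may contain loose setae, apparently acquired from males, and extension can dislodge most of the load.

Contents will therefore be scored from dorsal and ventral images of the submerged, retracted terminalia, taken before brushing, squeezing or flushing. Males will be examined beforehand for deciduous setae, using separate dishes and tools.

Each female will then be extended slowly, with expelled material saved by specimen and anatomical side. The same views will be repeated before cleaning and staining. Any drop in fullness will count as preparation loss, and both states will be published. This check is necessary because such loss has been documented in just one female.

Recovered setae will be compared with male and female setae for length, thickness and shape. Both pouch walls will be searched for sockets, and symmetry will be scored from the walls alone. Matches will be reported as suggesting transfer, but will not be used to associate sexes. Empty pouches will not imply virginity.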